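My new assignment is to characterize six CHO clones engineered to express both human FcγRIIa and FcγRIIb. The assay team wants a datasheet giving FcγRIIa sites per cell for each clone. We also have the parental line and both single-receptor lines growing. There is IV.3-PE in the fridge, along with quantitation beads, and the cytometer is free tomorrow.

A clone with plenty of IIb could masquerade as a high IIa expresser, since IV.3 recognizes both at the concentration I need for saturation. Backing off would sacrifice the count, and ordinary Fc block won't separate them. So all my IIa tubes get 10 µg/mL unlabeled aglycosylated 2B6 (N297Q) first, for around 15 minutes on ice, and it stays in during staining. Other groups' results conflict, so I'll test this on our lines. After 2B6, IIb-only cells should resemble the parent, while IIa-only cells should keep their signal.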